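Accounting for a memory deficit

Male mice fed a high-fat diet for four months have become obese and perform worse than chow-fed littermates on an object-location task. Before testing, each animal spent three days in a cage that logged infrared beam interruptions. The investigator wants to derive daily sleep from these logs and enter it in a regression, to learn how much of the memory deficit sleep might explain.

These logs cannot supply the sleep term. Scoring 40 seconds without a beam break as sleep can erase the extra hour or two that obese mice sleep daily, so the regression could wrongly dismiss sleep. Cutoffs of 20, 30 or 50 seconds fail too. Enter each mouse's counts, split by light phase, as locomotor activity, and state that the contribution of sleep remains unknown. To estimate that contribution, record EEG/EMG in the animals whose memory is tested, because diet can alter sleep without a matching change in movement.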